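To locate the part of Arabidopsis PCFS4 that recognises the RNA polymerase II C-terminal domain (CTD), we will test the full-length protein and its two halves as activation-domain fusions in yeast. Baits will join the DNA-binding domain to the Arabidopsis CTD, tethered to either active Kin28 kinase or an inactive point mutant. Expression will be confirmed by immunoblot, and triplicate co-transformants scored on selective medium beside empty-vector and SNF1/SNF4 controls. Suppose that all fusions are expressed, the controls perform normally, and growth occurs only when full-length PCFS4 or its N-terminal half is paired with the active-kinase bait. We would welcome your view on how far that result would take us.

Growth tells me that an activation domain has reached the reporter promoter, so I ask what could bring it there if PCFS4 did not recognise the CTD at all. The phosphorylated bait might activate transcription itself, but then it would also grow with the empty vector and the C-terminal half, and it doesn't.

Could PCFS4 be binding Kin28? The inactive bait presents almost the same protein and is expressed, so ordinary kinase binding should give growth with both baits. PCFS4 would have to recognise only active Kin28, which is possible but much less likely than binding the many phosphorylated repeats beside it. The N-terminal half also contains the predicted CTD-interacting domain of this Pcf11-like protein.

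A yeast protein could bridge the two, which this assay cannot exclude, although that domain makes direct contact the simpler explanation.

I would conclude that the N-terminal half of PCFS4 is sufficient for phosphorylation-dependent association with the CTD, and that the C-terminal half shows no detectable binding in this assay. That answers the mapping question. It doesn't identify the phosphoserine recognised, even though Kin28 favours Ser5. To establish that and direct binding, I would test the purified fragment against unmodified and singly phosphorylated CTD peptides.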